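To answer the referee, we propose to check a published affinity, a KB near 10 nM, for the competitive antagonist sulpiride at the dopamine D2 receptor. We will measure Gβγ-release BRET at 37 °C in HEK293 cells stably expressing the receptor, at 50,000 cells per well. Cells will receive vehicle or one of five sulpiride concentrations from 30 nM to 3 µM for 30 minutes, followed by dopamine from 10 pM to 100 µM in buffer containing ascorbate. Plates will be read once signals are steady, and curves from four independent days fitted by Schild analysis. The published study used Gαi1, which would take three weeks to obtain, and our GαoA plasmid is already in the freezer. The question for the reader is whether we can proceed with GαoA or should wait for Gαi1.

What I need to know is whether the G protein subtype can change the quantity being checked. D2 couples efficiently to GαoA, so dopamine may be more potent than with Gαi1. Schild analysis, however, compares equally effective dopamine concentrations within one system, so coupling efficiency and receptor reserve cancel. For a competitive antagonist at equilibrium, KB should be essentially the same.

Could stronger coupling still spoil the measurement? It improves the signal, but it could push the control curve toward the bottom of the dilution series, whereas weak coupling could push the shifted curves off the top. If the published KB is right, the dose ratios run from 4 to 301. Assuming a typical dopamine EC50 of 1 to 30 nM, the largest shift gives about 0.3 to 9 µM. The range covers both ends, and greater potency with GαoA would leave more room if sulpiride proves tighter than reported.

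Sulpiride can act as an inverse agonist, so substantial constitutive coupling could alter its apparent affinity. That would require a large share of receptors to be active without dopamine, and nothing here suggests it. Incomplete equilibration would also matter, but sulpiride dissociates fairly quickly, it gets 30 minutes at 37 °C, and readings wait for steady signals. Waiting could allow dopamine to oxidize, which the ascorbate addresses. Depletion by 50,000 cells should be small at 30 nM with ordinary expression and well volumes. The planned Schild slope and curve maxima will in any case reveal a meaningful departure from simple competition.

I find nothing that three weeks of waiting would fix, and I am confident that this is a valid test of the published affinity. I would proceed with GαoA as proposed.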